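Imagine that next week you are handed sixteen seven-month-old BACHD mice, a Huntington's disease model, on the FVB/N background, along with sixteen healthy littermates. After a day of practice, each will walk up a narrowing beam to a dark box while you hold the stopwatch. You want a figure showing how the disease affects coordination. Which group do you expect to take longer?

Most people would bet on the mutants and test for slowing. But these mice can beat their littermates across the beam, and down a pole, from 2 to 12 months of age. They also slip more and drop off a rotarod sooner. Your stopwatch would award first prize to the impaired group.

Why? Poor control may shorten the trip, or anxious mutants may head for shelter while healthy mice look around. Neither explanation is settled.

Labs don't all get the same result, so find the direction for your mice, at this age, on your beam. Film the crossings, have someone blind to genotype score time, pauses, slips, slides and falls, and put the same animals on the rotarod. Make your tests two-sided. If the mutants win, repeat the analysis once without sliding trials and once with pauses subtracted, to see whether either accounts for their lead.

Then draw your figure with time, errors and rotarod latency side by side, and call the quicker group better coordinated only if all three agree.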